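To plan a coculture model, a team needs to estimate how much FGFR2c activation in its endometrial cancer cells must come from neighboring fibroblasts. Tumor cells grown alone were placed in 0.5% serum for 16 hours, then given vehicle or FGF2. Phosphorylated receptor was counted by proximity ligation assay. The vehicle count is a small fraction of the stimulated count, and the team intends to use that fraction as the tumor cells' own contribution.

Begin with what produces a count. Puncta per nucleus reflect background plus receptor activated by ligand from the cells, the medium or the pipette. Overnight starvation can shrink the cells' FGF2 supply while leaving the response to pipetted ligand intact. The team's numerator can therefore collapse while its denominator holds, making self-sufficient cells appear to need fibroblasts.

It follows that the fraction must be measured in normal serum, with the ligand supply observed directly.

1. Culture the cells for about 48 hours in 10% serum, reaching 60–70% confluence. Wash, then give the principal arm fresh 10% serum and a second arm 0.5% for 16 hours.
2. During the closing 30 minutes, give wells in each arm vehicle (V), 10 ng/mL FGF2 (F), 300 nM infigratinib (I), or FGF2 plus infigratinib (FI). Supply 5 µg/mL heparan sulfate to all.
3. Fix with 4% paraformaldehyde for 30 minutes. Assay with FGFR2 and phospho-FGFR antibodies, include each antibody alone, and divide puncta by nuclei.
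4. Subtract the inhibitor-resistant background. Basal activity as a fraction of stimulated activity is then Q = (V − I)/(F − FI). Calculate Q for each arm, treating it as a rough index.
5. Stain both arms for FGF2 in wells that received none. If Q and staining fall together with starvation while F stays high, use the full-serum Q. A value near one leaves little room for fibroblast FGF2 to add activation. If ligand is preserved, the cleaner starved estimate is usable.
6. Separate the cells' contribution from the medium's. See whether signal outlasts a wash and 30 minutes in low serum. Compare neutralizing anti-FGF2 with matched IgG, starting at 25 µg/mL overnight and titrating, using a species the probes do not detect. Credit the tumor cells only if FGF2 knockdown also reduces the signal.

The premise that starvation lowers FGF2 rests on little evidence, and groups studying other cancers have found FGF signaling maintained without serum. Step 5 tests that premise before the coculture is designed around it.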